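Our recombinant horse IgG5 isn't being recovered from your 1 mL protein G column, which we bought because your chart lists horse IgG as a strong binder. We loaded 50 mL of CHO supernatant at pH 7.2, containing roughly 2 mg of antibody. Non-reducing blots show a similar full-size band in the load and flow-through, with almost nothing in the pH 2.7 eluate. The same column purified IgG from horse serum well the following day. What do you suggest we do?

The most likely explanation is that horse IgG5 binds protein G poorly or not at all. Our chart's rating reflects total serum IgG, which is dominated by subclasses that bind well, and I'm sorry it misled you. Your serum run shows that the column works, and your loading conditions were fine, so reloading or changing the elution is unlikely to help.

Please keep the flow-through, as it should contain nearly all your antibody. Store it sterile filtered at 4°C, or freeze it for longer delays.

To recover this batch, I suggest cation exchange followed by size exclusion. Exchange into 20 mM sodium acetate at pH 5 to 5.5, provided that is at least one unit below the calculated pI, and elute with a gradient to 500 mM NaCl. Try a small portion first. If you have the antigen, immobilising it offers a more selective route, particularly if the medium contains serum.

Protein A is also unreliable for this subclass, so test a little resin with 1 mL of flow-through before buying a column. Protein L is only an option with a compatible kappa chain.

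For future batches, a C-terminal His tag on the heavy chain would allow nickel purification, with a buffer exchange first because CHO media can strip nickel. If the subclass isn't essential, switching to horse IgG1 would let you use your existing column. For other recombinant antibodies, choose the resin by subclass. If binding is unknown, align the Fc with human IgG1 and compare the protein A and G contact residues at the CH2/CH3 junction. A largely conserved site makes that resin worth a small test, though it doesn't guarantee binding.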